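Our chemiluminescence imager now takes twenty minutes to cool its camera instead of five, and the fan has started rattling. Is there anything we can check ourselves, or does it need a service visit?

It's probably a dusty or failing fan that can no longer clear heat from the camera's cooler. You can check a few things first, although a rattle usually means a worn bearing.

- Switch off and unplug it, then clean the outside vents and any removable filter. If you use compressed air, use short bursts, keep the fan from spinning and avoid the optics.
- Look for a loose grille or something touching the blades, without opening the camera housing.
- Leave 10 to 15 cm around the vents, and check that the room hasn't warmed up or gained a freezer exhaust nearby.
- Restart it, time the cooling and see whether the temperature holds during a long exposure.

If it's quiet and back to five minutes, you're done. Otherwise, book service soon, because a fan is much cheaper than an overheated cooler or camera. Send them the cooling times and a recording of the noise, which may let them bring the right part.

Meanwhile, images should be fine if it holds its set temperature, but switch it off between sessions. Stop using it if the fan stalls, the temperature drifts or you smell anything hot.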